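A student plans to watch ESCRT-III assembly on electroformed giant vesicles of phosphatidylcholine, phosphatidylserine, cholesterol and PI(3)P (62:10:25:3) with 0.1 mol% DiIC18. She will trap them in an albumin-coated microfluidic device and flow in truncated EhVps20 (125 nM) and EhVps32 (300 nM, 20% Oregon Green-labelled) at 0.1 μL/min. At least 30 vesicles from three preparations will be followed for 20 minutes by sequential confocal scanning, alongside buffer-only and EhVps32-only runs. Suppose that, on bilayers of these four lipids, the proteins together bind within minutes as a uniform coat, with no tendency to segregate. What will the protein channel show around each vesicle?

The protein channel reports where Oregon Green is, so I first ask whether I could see a ring without any binding. Free labelled EhVps32 is about 60 nM, which gives a dim haze outside the vesicle and a dark interior, but no peak at the membrane. DiI could leak into that channel, but sequential scanning makes this small, and the buffer-only run would reveal it. A real coat concentrates protein well above either background.

Could DiI itself create patches? It would have to cluster or recruit enough protein to reorganize the coat. At one molecule per thousand lipids, its positive charge is outnumbered more than a hundredfold by the anionic lipids, and it normally disperses well in fluid bilayers. Strong illumination could oxidize lipids and encourage demixing, but I consider that unlikely with so little dye and ordinary confocal exposure.

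I therefore expect a continuous, essentially even green ring at each vesicle's equator, coinciding with the DiI outline. It should brighten over the first minutes after the proteins arrive and remain free of distinct domains through the 20 minutes. Buffer alone should give no ring, and the EhVps32-only run will show how much of the binding depends on EhVps20.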